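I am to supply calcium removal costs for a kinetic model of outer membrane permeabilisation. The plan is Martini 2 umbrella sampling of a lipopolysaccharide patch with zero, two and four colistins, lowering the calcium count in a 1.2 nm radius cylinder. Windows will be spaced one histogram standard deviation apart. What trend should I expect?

Poor overlap is the usual fear, but that spacing takes care of it. What bothers me is that I am removing something that organises its surroundings. They could change state along the way, and if an additive moves that threshold, equal coordinate values no longer compare like with like.

In Martini 2, calcium depletion can freeze the nearby sugars, ions and water, and colistin makes this happen at milder depletion. So I expect costs that rise with loading, possibly the reverse of the real trend. The kinetic model would then have colistin protecting the calcium.

Before handing over numbers, I will map the time-averaged density of calcium, core sugars and headgroup water over each window's final microsecond, looking for sharp spots. I will also compare lipid A phosphate fluctuations with those of the unbiased, peptide-free membrane. As a precaution, I will supply costs only where all three loadings stay mobile. If there is no such range, I will say that displacement and freezing cannot be separated.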